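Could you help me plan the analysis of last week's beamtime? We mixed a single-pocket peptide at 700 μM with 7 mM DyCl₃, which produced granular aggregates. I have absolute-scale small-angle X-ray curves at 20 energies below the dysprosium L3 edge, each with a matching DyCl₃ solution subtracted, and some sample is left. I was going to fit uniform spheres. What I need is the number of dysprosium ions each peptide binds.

Give your spheres a separate salt phase. At your metal excess, DyCl₃ may accumulate inside the aggregates, where the blank cannot remove it. A uniform fit calls it all bound and can overshoot by an order of magnitude.

Start by extracting three terms from I = I_S + 2f′I_C + (f′² + f″²)I_R. Model lognormal spheres of peptide·Dyₓ (phase 1), DyCl₃ (phase 2) and water. Each solute has volume fraction φᵢ, density dᵢ, formula mass Mᵢ and Zᵢ electrons, giving nᵢ = φᵢdᵢN_A/Mᵢ. Then Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³) and n_Dy = xn₁ + n₂.

Fit the three terms jointly as Δρ²P, Δρ·n_Dy·P and n_Dy²P, where P is the spheres' absolute scattering at unit contrast. Your answer is x, since n_Dy/n₁ includes salt.

Scattering cannot uniquely apportion the metal, so scan chi-squared against x under plausible density and fraction bounds. This model has little validation beyond one peptide. Pellet and wash your leftovers, measure dysprosium by ICP-OES and peptide by ultraviolet absorbance, and trust that ratio if the scan is flat.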